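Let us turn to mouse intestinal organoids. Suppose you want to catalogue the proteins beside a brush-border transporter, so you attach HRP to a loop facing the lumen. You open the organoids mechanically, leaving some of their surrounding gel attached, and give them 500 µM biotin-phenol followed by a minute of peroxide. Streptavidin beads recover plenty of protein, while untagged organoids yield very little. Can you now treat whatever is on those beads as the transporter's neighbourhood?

You cannot yet, because beads tell you nothing about where the biotin landed. You have learned a labelling radius of 20 to 300 nanometres, but in tissue the brightest signal can sit on extracellular matrix several micrometres away. We think radicals exhaust the local targets and keep diffusing. All of them came from HRP, so untagged organoids cannot warn you.

What you do is make fewer radicals and watch where the label goes. Keep a 30-minute loading period and one minute with 1 millimolar peroxide, and step the substrate down from 500 to 50, 20 and 10 micromolar. You could instead stop the reaction at 15 seconds. Stain for transporter and biotin, and image from the lumen right out into the gel. Subtract background from both brush-border and matrix intensities, then divide the first by the second. You want a large ratio, matching peaks and reproducible signal.

These doses are borrowed from a little work in flies, so your organoids may differ. Every new compartment or preparation needs its own series.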